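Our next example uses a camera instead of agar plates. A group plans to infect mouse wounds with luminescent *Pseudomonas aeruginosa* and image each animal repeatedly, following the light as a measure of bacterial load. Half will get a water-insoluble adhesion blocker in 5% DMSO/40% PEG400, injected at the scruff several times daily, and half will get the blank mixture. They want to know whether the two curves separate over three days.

Notice the 40% PEG400, which is enough to stop this organism growing in culture. Combined with DMSO, it can reduce bacterial burden even when injected elsewhere. Both curves may sink together, and neither repeated imaging nor a matched blank recovers the benefit that this hides. So choose an inactive carrier before worrying about solubility. Try aqueous cyclodextrin at 10–20% w/v. Since the animal evidence is slim, first image infected mice given that carrier or equal-volume saline on the real schedule. Continue, with both controls, only if any gap is small beside your expected effect.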